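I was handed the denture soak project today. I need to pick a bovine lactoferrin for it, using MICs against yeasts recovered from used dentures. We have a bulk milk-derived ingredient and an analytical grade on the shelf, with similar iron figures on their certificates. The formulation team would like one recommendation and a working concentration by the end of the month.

Normally I would rank these by purity times unsaturated fraction, but that ignores potent fragments. Intact lactoferrin might be 16 times weaker than fragmented material, even stripped of iron. That figure is thinly supported, so I need my own measurements.

I'll look for fragments on gels at 2 and 100 μg per lane, then assay each ingredient untreated, depleted and iron-loaded. Comparing depleted samples gives me the source effect, while comparing within ingredients gives me iron's. Even if activity outlasts dialysis and iron abolishes it, I can't rule fragments out.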